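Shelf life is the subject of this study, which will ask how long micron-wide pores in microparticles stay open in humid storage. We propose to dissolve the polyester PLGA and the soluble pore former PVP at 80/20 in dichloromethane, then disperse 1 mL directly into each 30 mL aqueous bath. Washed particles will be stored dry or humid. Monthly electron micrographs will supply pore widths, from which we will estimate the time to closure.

First, reduce the polymer solution to 0.6–0.75 mL per bath, or 2–2.5% v/v. That range gives micron-scale pores in 80/20 PLGA/PVP emulsified from dichloromethane. Pores are submicron at 1% and small or absent from 3%, so the proposed 3.3% would leave no micron-wide pores to follow. Their absence at the first monthly reading could be mistaken for rapid closure.

Make every batch at one ratio within the range, and image whole and fractured particles on day zero. Calculate closure times against that baseline.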